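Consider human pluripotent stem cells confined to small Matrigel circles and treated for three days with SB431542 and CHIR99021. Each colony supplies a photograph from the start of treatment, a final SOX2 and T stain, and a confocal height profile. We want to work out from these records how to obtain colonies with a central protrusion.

The stain reflects confinement, which usually gives a SOX2 center and T edge whether or not the island was full. The height profile also depends on starting coverage: subconfluent colonies tend to protrude, while confluent ones mostly become domes. Crowding may upset the necessary forces, though this is unproven.

Since both shapes share one stain, staining cannot predict shape. It follows that you must control starting coverage, which is cell-covered area divided by island area. Induce when most islands reach about one half but remain below one, then verify protrusions in side views.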